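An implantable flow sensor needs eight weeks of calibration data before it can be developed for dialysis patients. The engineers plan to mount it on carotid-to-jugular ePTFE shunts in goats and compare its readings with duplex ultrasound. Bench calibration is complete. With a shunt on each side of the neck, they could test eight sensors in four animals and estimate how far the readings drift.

Both shunts empty into the veins that drain the brain. Graft outflows can stenose in around a month, whether the conduit is ePTFE or engineered. Two stenoses raise venous pressure unless collaterals compensate, and that pressure drives fluid into brain tissue, potentially costing the animal.

It follows that eight shunts call for eight goats, each keeping one undisturbed jugular. Inspect both veins by ultrasound every week, and take two-sided narrowing promptly to a veterinarian as a brain risk, even with normal sensor readings.

Support for this is modest and varies by laboratory, so check drainage in your earliest animals beyond week four.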